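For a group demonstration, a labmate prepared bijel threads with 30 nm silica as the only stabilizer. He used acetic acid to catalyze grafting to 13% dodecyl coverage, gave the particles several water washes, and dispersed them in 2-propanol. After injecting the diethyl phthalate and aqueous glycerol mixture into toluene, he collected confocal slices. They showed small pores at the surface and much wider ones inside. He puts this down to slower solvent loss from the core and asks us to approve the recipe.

Threads with a fine skin and a coarse core commonly arise when silica leaves its last wash still acidic. Three washes only get it to around pH 3, and steep radial gradients are to be expected up to about pH 5. The particles then remain weakly ionized in 2-propanol. Solvent loss may contribute, but he should correct the acidity before accepting the gradient.

He should put an electrode in the final aqueous suspension and add 0.1 M NaOH until it reads 7–8, aiming for 8 at his coverage. Only then should he pellet the silica, redisperse it twice in 2-propanol and make new threads. He can expect a more even network, with the coarse pores shrinking by up to about a factor of ten.

This is easy to overlook because films wet almost the same either way, and extra charge sounds as though it should keep particles off the interface. Why it helps is unsettled, so going higher is not necessarily better. Approval should wait for a slightly more negative mobility and images showing fine pores in the core.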